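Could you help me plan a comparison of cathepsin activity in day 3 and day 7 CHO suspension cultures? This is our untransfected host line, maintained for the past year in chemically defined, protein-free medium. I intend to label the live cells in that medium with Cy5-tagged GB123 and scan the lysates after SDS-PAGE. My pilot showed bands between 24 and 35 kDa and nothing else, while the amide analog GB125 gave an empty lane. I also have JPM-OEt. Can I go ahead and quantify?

Yes, you can proceed with the standard analysis. The main thing I would ask about with these probes is serum. When it is present, GB123 and GB125 both label albumin independently of the warhead, leaving a strong band near 66 kDa that survives the gel and inflates lane totals. Your cells are grown and labeled in protein-free medium, so there is no serum albumin to carry over. An empty amide lane is just what you should see, and your pilot can be taken at face value.

Here is how I would run the comparison.

1. Sample independent cultures on both days, record viability and adjust them to the same viable cell density. Each sample should receive the same amount of probe per cell.
2. Pretreat aliquots for one hour with 50 µM JPM-OEt or 0.1% DMSO.
3. Add 1 µM GB123 for four hours. Run GB125 in parallel, and leave one aliquot with vehicle only. These are the routine checks that labeling needs the warhead and that the cells contribute no fluorescent bands of their own.
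4. Wash and lyse the cells, measure protein and load equal amounts. Put both days on the same gel.
5. Scan the whole gel without saturating the detector, then stain for total protein to confirm loading.
6. Check that JPM-OEt removes most of the signal at 24–35 kDa and that the amide and vehicle lanes remain blank. If an amide band appears, investigate it as an unexpected result.
7. Subtract background, normalize to loading and report the day 7 to day 3 ratio for each band, with its variation across cultures. Because your lanes contain only these bands, their sum is also a fair summary of overall labeling.

You do not need a medium-only control or an albumin correction. Stay with GB123, since the quenched probe would solve no problem here and might miss cathepsin B.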